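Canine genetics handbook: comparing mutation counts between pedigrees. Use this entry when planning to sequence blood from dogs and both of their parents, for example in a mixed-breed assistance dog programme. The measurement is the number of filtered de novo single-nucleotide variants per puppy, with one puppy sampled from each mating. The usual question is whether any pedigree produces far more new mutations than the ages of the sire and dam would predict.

Check every extreme count for regional clustering and parental loss of heterozygosity before describing a pedigree as hypermutated. In human rare disease trios, somatic allele loss in a parent's blood makes inherited variants look new and produces hundreds of false calls that survive standard filters. The check takes only the data you already have, so apply it to dogs without assuming that the artifact is equally common.

1. Regress counts on sire and dam age with a negative binomial model and an identity link. Flag high studentized residuals against a t distribution with N − 3 degrees of freedom at P < 0.05/N, where N is the number of trios. This allows for age and for testing many families.
2. Plot each flagged puppy's calls by position. Allele loss affects a region, so its false calls gather on one chromosome. A total count conceals this most useful clue.
3. Within any cluster, calculate each parent's ratio of heterozygous to homozygous genotypes, and inspect their reads at the called sites. Look for a drop in one parent with low-level alternate reads, which come from cells that still carry the allele. Depth alone is insufficient because the loss may be copy-neutral.
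4. Exclude the trio where clustering and parental loss coincide. Those calls are probably inherited and should not count towards a germline rate.
5. Inspect reads and data quality in the remaining outliers before interpreting phasing, allele fractions or signatures. Remove poor-quality trios, but retain clean ones, since discarding all high counts would also discard any true hypermutation.
6. Refit without the artifactual and poor-quality trios. They distort the model and can hide real outliers, so put any newly flagged puppy through the same checks.

Send the breeding programme only the pedigrees that are high outliers in the refitted model and have passed these checks.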